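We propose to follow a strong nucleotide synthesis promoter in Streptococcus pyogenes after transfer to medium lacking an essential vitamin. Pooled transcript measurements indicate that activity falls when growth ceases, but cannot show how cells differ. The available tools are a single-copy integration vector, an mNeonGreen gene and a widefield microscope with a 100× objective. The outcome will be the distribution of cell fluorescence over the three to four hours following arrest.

A fluorescence image reveals shutdown only if a cell starts visibly bright and then loses protein it has already made. Arrested cells no longer dilute that protein, so a degradation tag must remove it, and the same tag lowers the starting signal. In S. pyogenes, the familiar ASV version of the ssrA tag makes single-copy mNeonGreen barely detectable by widefield. The LDD version, often assumed to escape degradation, remains easy to see and halves in roughly three hours after translation stops.

We will therefore fuse mNeonGreen to the full host tag with the LDD ending. Untagged and promoterless strains will use the same integration site. Once growing reporter cells are confirmed to be clearly above background, we will image at arrest and every hour.

Silent cells should retain about half their signal at three hours. This expectation has limited support, drawn from antibiotic-treated bulk cultures, so our actual reference will be cells whose translation we block at arrest. We will compare whole distributions and make no claims about timing on a scale of minutes.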